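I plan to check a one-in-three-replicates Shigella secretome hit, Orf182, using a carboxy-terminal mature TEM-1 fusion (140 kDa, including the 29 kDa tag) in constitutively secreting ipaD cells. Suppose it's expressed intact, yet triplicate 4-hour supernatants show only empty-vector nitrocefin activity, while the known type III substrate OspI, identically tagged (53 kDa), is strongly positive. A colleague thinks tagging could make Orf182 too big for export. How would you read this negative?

The telling detail is that Orf182 is already about 111 kDa without the tag. TEM-1 lengthens it by only about a quarter, so your colleague's explanation needs a machine that exports a 111 kDa protein but fails completely at 140 kDa.

Type III secretion gives little reason to expect such a cutoff. Substrates are recognised through amino-terminal signals, unfolded and threaded through a channel roughly 2 nm wide. A longer chain takes longer to pass, but it is no wider, and some natural type III effectors approach 200 kDa. Your carboxy-terminal tag also leaves any amino-terminal signal in place.

What can stall export is a domain too stable to unfold. However, OspI carries the identical TEM-1 domain and is strongly secreted, so the tag can pass through the apparatus in these cells. That control also shows that the strain is secreting and the assay works, while the intact Orf182 fusion rules out failed expression or wholesale degradation. A long substrate might be exported somewhat less efficiently, but four hours of constitutive secretion and a sensitive enzymatic readout should turn that into a reduced signal. A modest increase in length is very unlikely to bring all three replicates down to empty-vector levels.

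The evidence for secretion was weak to begin with. An appearance in only one of three secretome replicates fits trace cytoplasmic contamination or a marginal identification.

I would read this as a credible negative. Report that Orf182 is not detectably secreted under these conditions, treat the original hit as a probable false positive, and drop it from your list of type III substrates.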